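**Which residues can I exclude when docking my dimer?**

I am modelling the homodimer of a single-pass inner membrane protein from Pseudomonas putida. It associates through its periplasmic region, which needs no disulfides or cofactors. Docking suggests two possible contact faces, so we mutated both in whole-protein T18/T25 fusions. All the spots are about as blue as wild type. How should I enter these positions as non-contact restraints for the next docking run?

**Best answer:** Retest the mutations in the periplasmic region alone, expressed in the cytoplasm, before you write any restraints. Whole-protein fusions can remain strongly positive despite a weakened interface, so you risk excluding the correct face. Crowding in the membrane might saturate the reporter, or host proteins might bridge the fusions, although neither explanation is proven.

1. Remove the cytoplasmic tail and essentially all of the transmembrane helix, and supply no signal peptide. This is the change that matters most. Keep everything from the helix's periplasmic edge onward, since helices near the membrane may make the contact.
2. Attach T18 and T25 at the N-terminus, and introduce every mutation into both partners.
3. Spot on 40 µg/mL X-gal with 100 µM IPTG and grow overnight at 30°C. Require a strong wild-type signal over empty vectors, then judge mutants on that same plate.
4. Run your existing fusions alongside. Their blue colour cannot cancel a defect in the free domain.
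5. Immunoblot anything negative, because a degraded fusion would give you a false contact residue.
6. Verify some affected and unaffected mutants in the intact protein. In a cysteine-free version, place one interface cysteine within about 8 Å of its counterpart, with a distant site as a negative control. Confirm that phenotypes are preserved. Give cells 200 µM bismaleimidoethane for 15 minutes on ice, quench, and compare dimer bands against wild type.

Then dock, keeping the restraints soft, because less crosslinking can reflect a changed conformation as well as separation. Do include step 6, as this strategy rests on qualitative plate evidence from one protein. It won't suit a dimer driven by its membrane helix, and if your wild-type domain is silent, rely on full-length crosslinking instead. Any claim about activity needs its own assay.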